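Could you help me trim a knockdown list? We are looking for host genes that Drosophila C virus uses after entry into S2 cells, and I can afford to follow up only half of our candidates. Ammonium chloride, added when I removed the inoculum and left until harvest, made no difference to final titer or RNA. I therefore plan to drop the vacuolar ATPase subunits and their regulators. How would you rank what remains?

Keep those genes until you have run one more experiment, because your cut assumes something the data leave open. A virus can reach normal yield with ammonium chloride present all along, yet be strongly inhibited when that dose arrives during exponential growth. This rests on limited evidence, so test it in your S2 cells.

First, map one synchronized cycle. Next, and most importantly, dose parallel cultures at different points: after adsorption, just before RNA rises, midway, as it levels off and on the plateau. Keep gaps around the rise below a sixth of the cycle. Handle controls identically, collect everything together, and compute log10(treated/control) for titer and RNA at each point. Repeat with bafilomycin and measure vesicle pH under early and late dosing.

Then rank the list. If both drugs inhibit in the same window while raising vesicle pH, put the pump genes near the top. If only one inhibits, retain them as unresolved. If no start time matters despite confirmed neutralization, demote them and order the rest by strength and reproducibility of evidence.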